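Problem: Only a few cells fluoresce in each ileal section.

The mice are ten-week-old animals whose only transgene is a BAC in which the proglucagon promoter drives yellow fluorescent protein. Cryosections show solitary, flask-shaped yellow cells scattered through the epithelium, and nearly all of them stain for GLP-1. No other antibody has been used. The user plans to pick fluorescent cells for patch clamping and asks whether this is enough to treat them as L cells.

The fluorescent protein here comes directly from the proglucagon promoter, so it marks cells that are expressing the gene at about the time of collection. Sparse, GLP-1-positive epithelial cells are the expected result, and ordinary hormone co-staining is the right check.

More is needed when a BAC proglucagon-Cre driver switches on a permanent reporter or deletes a floxed gene. That driver also recombines in hormone-negative mesenchymal cells of the villus core, which may contribute to a knockout phenotype. Such mice need vimentin and α-smooth muscle actin stains and a separate count of the lamina propria. These animals carry no recombinase, and the direct reporter is not known to label that mesenchyme.

Finish the validation as usual. In several sections per mouse, divide the number of double-positive cells by all fluorescent cells to obtain specificity, and by all GLP-1-positive cells to obtain coverage. Use a non-transgenic section to judge autofluorescence. If the counts bear out the close overlap already seen, go ahead with the recordings.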